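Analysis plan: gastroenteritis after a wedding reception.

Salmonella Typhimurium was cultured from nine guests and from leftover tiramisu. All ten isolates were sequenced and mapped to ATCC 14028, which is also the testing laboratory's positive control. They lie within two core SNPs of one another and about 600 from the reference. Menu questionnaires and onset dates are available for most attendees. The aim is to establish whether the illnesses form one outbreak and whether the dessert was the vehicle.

Standard cluster analysis will be used. A separate inquiry into origin is needed when isolates nearly match a control strain, because descendants of ATCC 14028 occur in real infections as well as laboratory stocks, and core distance cannot distinguish them. These isolates are hundreds of SNPs away, far beyond variation among stocks, so that question does not arise.

We will count all nine guests as cases, build a phylogeny with recent regional isolates, and compare attack rates by dish. Agreement between the tree, food histories and ingredient tracing will support the dessert as the vehicle.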